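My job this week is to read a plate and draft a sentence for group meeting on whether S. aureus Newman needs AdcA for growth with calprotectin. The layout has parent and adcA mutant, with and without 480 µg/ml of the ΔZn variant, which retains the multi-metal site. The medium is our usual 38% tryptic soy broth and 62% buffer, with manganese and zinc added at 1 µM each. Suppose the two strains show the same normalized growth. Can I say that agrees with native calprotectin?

I should first think about when a variant gives a different answer from the native protein. Each one sets up its own metal environment, which is why wild-type protein is the default for claims about native calprotectin. The troublesome case in Newman is the zinc-only variant, ΔMn/Zn. With its multi-metal site disabled, the adcA mutant grows worse than the parent, although wild-type protein reveals no defect.

The protein on my layout is ΔZn. Its name refers to the site it has lost, and the remaining site still binds zinc, manganese or ferrous iron. For Newman at this dose and in this medium, neither ΔZn nor wild-type calprotectin gives a detectable adcA defect. Strain, dose and medium all match, so the straightforward reading holds and I don't need another plate to say so.

I'll keep the sentence about the single mutant, since AdcA's contribution appears when Cnt is missing too. If the strains match, I'll label the graph ΔZn and write, "The adcA mutant has no detectable growth defect with ΔZn calprotectin, in agreement with its behavior with wild-type protein."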